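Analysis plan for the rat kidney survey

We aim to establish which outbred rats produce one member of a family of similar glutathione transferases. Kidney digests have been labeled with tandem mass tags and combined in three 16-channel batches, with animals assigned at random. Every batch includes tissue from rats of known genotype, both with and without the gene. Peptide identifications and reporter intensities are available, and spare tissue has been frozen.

Carriers and noncarriers share each batch, so negative channels can show nearly all the target's detected peptides, probably through co-isolation and reporter interference. We will therefore base no call on coverage, two unique peptides or a requirement for zero signal.

For each target-exclusive peptide, we will divide each animal's intensity by the mean of that batch's known negatives. Consistent elevation will indicate presence, and ratios near one probable absence. Separation can approach tenfold but shrink to about twofold, so borderline animals will remain unresolved. Genomic sequencing will check representative calls.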